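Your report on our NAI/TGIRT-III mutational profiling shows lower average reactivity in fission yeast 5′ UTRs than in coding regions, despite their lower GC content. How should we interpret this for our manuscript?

I would hold off on calling the 5′ UTRs more structured, and check base composition first. Although A responds strongly in many SHAPE protocols, it can give the weakest signal with NAI and TGIRT-III, so A-rich UTRs may look paired when they are open. This may vary by protocol, so compare bases at accessible, unpaired rRNA positions if you have the reads.

Then compare background-subtracted UTR and coding rates within each transcript, separately for each base and at matched depth, bootstrapping over transcripts. Repeat the regional comparison without As. If the gap disappears, drop the claim.

Second, coverage often falls near 5′ ends, and annotated UTRs can extend beyond the start sites actually used. Confirm that poorly covered positions were excluded rather than scored as zero.

Third, if this was probing in cells, translating ribosomes unfold coding regions and can raise their reactivity. That is my preferred biological explanation, and it predicts a larger gap in highly translated mRNAs, which you can test with published ribosome profiling. UTR structure or bound initiation factors could also contribute. Probing deproteinized, refolded RNA best separates these, because a gap that persists after controlling for composition points to intrinsic folding.

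If the composition and coverage checks hold, you could write: "5′ UTRs showed lower mean NAI reactivity than coding regions despite their lower GC content, and the difference persisted when each base was compared separately. This may reflect differences in RNA folding, protein occupancy or translation-associated unfolding."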